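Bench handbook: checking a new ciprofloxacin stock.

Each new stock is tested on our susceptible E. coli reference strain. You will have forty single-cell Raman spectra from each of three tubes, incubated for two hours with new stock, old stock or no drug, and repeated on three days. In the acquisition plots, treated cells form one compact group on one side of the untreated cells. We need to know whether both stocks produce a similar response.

A mean spectrum represents individual cells well when they move the same way. Near the inhibitory threshold of gentamicin or amoxicillin, susceptible cells can move in opposite directions and cancel, which calls for classifying control-subtracted cells nonlinearly and voting. Here the treated cells form a single group on one side, so use ordinary averages.

1. Remove the background and normalise each spectrum, so that focus and brightness do not pass for drug action.
2. Average each tube's spectra, because this reduces noise while preserving a shared shift.
3. Subtract that day's untreated mean from both treated means to remove daily drift. Call the results Δnew and Δold.
4. Calculate R = (Δnew · Δold)/‖Δold‖². This expresses the new response relative to the old, with values near one indicating agreement.
5. Report R for each day against the laboratory's acceptance range, since the cultures are the independent replicates.

Agreement applies to the tested dose. If that dose saturates the response, compare dilutions before claiming equal potency.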